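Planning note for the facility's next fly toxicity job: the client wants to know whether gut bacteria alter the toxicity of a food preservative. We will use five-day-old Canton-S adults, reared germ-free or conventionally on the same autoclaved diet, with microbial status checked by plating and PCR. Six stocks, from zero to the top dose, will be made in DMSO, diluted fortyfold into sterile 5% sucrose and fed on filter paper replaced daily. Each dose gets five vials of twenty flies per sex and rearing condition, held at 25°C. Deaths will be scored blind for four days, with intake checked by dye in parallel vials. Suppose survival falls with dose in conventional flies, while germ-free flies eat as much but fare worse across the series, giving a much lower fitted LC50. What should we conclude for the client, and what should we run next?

The phrase I need to examine is "across the series," because the series includes zero. A fortyfold dilution puts 2.5% DMSO in every vial, which is enough to risk harming adults over four days, especially when it comes in their only food and water. Sucrose also supplies no protein or vitamins, so the flies must draw on what they stored beforehand. Autoclaving depletes some vitamins that bacteria can replace, and germ-free flies may therefore start with thinner reserves despite the identical diet. They could die sooner from solvent, deprivation or both, with no difference in how they handle the preservative.

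Equal dye intake argues against their simply swallowing more compound. Plating and PCR cover mistaken microbial status, daily paper changes limit drying and bacterial breakdown outside the fly, and blind scoring covers my own bias. None of these tests the vehicle, and my zero dose cannot separate DMSO from the sugar diet because it contains both.

If germ-free survival is already poor at zero, a fit to raw deaths will pull their LC50 down. Allowing for control mortality would fix that arithmetic, but would not remove the extra sensitivity of flies already near their limit. If both zero groups survive almost completely, a real difference in susceptibility becomes more likely, although sublethal solvent stress could still contribute. I suspect the DMSO, but cannot establish that from this design.

I will tell the client that germ-free flies survived less well under these exposure conditions, show the zero-dose survival, and say that protection against the preservative itself is unproven. Next I will repeat the series with DMSO at 0.3% or less, or none if the compound dissolves in water, and include sucrose-only vials for each sex and rearing condition. If all controls survive well and the LC50 gap persists, I can report that the microbiota reduces the preservative's toxicity.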